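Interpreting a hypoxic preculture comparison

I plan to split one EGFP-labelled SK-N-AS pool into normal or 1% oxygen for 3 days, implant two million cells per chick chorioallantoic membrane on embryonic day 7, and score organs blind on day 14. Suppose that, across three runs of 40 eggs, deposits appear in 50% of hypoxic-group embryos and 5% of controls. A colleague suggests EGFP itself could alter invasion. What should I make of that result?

Splitting one labelled pool gives both groups the same EGFP construct, the same mix of insertion sites and the same starting expression. Any effect of the label on invasion is therefore present on both sides of the comparison.

To create a tenfold gap, EGFP would have to strongly promote spread only after hypoxia, or suppress it only after normal culture, and there is no good reason to expect either. Its fluorescence does need oxygen to develop, but that recovers within hours of reoxygenation, and you score a week later. Your colleague's point could bear on the absolute rate compared with unlabelled cells, but it does not explain your difference.

With roughly 60 eggs per group before losses, you are comparing about 30 positive embryos with about 3, scored blind, which is far beyond plausible chance. Report the counts for each run alongside the pooled figures, and conclude that three days at 1% oxygen substantially increases the ability of these SK-N-AS cells to form organ deposits in the chick embryo.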